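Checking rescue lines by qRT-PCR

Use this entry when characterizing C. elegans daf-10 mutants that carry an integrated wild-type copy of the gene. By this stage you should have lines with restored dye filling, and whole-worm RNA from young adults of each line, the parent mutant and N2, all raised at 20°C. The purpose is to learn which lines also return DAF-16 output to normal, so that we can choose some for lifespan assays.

1. Order primers for the DAF-16-repressed genes dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. This choice matters most, because rescue is visible only in genes that the mutation changes. Although daf-10 longevity largely requires daf-16, young adults have ordinary levels of sod-3 and mtl-1. Judged by those reporters, even a useless transgene would appear to give normal output.

2. Add sodh-1 to cover induction, remembering that its rise is less well confirmed. Run sod-3 and mtl-1 too, with daf-2 RNA to show that their assays work.

3. Use at least three independent cultures per strain on identically prepared bacteria. Many of the repressed genes respond to microbes, so a different lawn could imitate rescue.

4. Subtract the mean Ct of several reference genes from each target Ct to obtain ΔCt. Log2 fold change is N2 ΔCt minus strain ΔCt. Average induced and repressed genes separately, so that flat reporters cannot dilute the signal.

5. Examine the parent first, since these markers rest mainly on one allele at one age. Expect the repressed genes to be roughly two- to fivefold low. If they are flat, profile genome-wide, compare rising and falling genes separately with DAF-16, DAF-12 and pathogen-response lists, and confirm replacement markers by qRT-PCR.

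6. Select lines in which the lowered transcripts recover toward N2 levels.

7. Before calling this restored DAF-16 output, compare daf-16; daf-10 with a daf-16 null, and daf-10; daf-12 with a daf-12 null. Several markers need DAF-12 for repression, so keep them and let the crosses identify their regulators. A DAF-16-dependent change must shrink without daf-16 and give a significant interaction in a two-way ANOVA on ΔCt.

8. Measure lifespan in the selected lines, because corrected transcripts do not guarantee a corrected phenotype.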